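When measuring astrocyte coverage of brain vessels, it is natural to outline vessels with collagen IV and score the associated GFAP, as is done in human tissue. In perfusion-fixed adult rat cortex, however, GFAP-rich vessel segments very often show weak or no collagen IV staining, even after pepsin retrieval. This happens in both healthy and blast-injured animals, including in large and medium vessels.

The gaps occur in male Long Evans prelimbic cortex perfused with 4% paraformaldehyde, post-fixed for 48 hours, cut at 50 µm, treated with pepsin (1 mg/ml in 3% acetic acid, 50 minutes, 37 °C) and stained with ab6586. Don't assume that other antibodies, preparations or species escape them.

The cause of the gaps is unknown, so don't read them as proof of missing basement membrane. Whatever the cause, a collagen IV mask omits unstained segments. It underestimates coverage if those segments are better covered on average than the rest, which isn't established, since gaps without GFAP are easily overlooked.

1. Check spare sections from each group with GFAP, collagen IV and an endothelial marker that stays continuous after retrieval. In z-stacks, compare the collagen-negative fraction of GFAP-rich and GFAP-poor segments at matched depth and caliber.
2. If there are gaps, first try building the mask from an independent label, confirming that it is continuous and preserves GFAP staining in your rats. In mouse brain, injected or perfused tomato lectin can miss about two-fifths of CD31-positive vessel area, whereas a cold-perfused fluorescent dextran–acrylamide cast marks nearly all of it and preserves GFAP staining.
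3. Before adopting fluorescent gelatin, compare GFAP staining with conventionally fixed controls. In mice, gelatin–FITC–albumin perfusion makes staining uneven and reduces GFAP-positive area. The protocol's 40 °C fixative is a suspected but unproven cause.
4. With only GFAP and collagen IV, describe the pattern qualitatively and mention the gaps in figure legends. This works for showing vessel wall changes.

Normal-looking sections do not establish normal endfeet. Six weeks after repeated blast exposure, sections show no obvious coverage change, yet electron microscopy shows clearly swollen endfeet around a minority of vessels and immunoblots of isolated vessels show markedly less GFAP. Both assays work as cross-checks for injury, but don't treat them as measures of coverage.

Use collagen IV as the vessel mask only where an independent label confirms that it runs continuously, including through GFAP-rich segments.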